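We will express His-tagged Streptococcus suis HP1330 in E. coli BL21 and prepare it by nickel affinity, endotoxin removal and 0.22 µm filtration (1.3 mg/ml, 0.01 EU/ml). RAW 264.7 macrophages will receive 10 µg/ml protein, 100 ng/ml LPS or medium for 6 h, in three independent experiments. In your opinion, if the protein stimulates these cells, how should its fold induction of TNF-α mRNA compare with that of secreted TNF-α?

If I imagine this ending in a wrong answer with the medium and LPS controls both behaving, my first suspect is something carried over from E. coli. Endotoxin is the obvious candidate, but diluting 1.3 mg/ml to 10 µg/ml is a 130-fold dilution, leaving about 0.00008 EU/ml. That is roughly 0.01 pg/ml of LPS, around a thousandfold or more below what these cells need for an appreciable response. The assay would have to be wrong by that much, so I can set endotoxin aside.

Bacterial lipoproteins are harder to see, since they activate TLR2 and escape the endotoxin assay. Nickel purification and endotoxin removal should reduce them, and nothing here points to heavy carryover. A mock purification would help attribute the activity to HP1330, but a contaminant would not be expected to reverse the relationship between the two readouts.

The likelier way I could go wrong is by expecting the two fold changes to match. TNF-α mRNA rises quickly, usually peaks within about one to two hours, and then declines, so six hours gives me a snapshot after the peak. The supernatant has been collecting protein throughout. Resting RAW 264.7 cells also hold appreciable TNF-α message whose translation is restrained, and stimulation releases that restraint. Secretion can therefore rise much more than the message does, and from a low baseline.

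I would expect both to increase, with the fold induction of secreted TNF-α probably exceeding that of its mRNA at six hours. As a rough guide for a strong response, I would anticipate several-fold to a few tens of fold for mRNA, against tens to hundreds of fold for protein, with LPS showing a similar pattern. That gap would be consistent with real stimulation. I would report secretion in pg/ml as well, because a medium value near the detection limit makes its fold change unstable.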